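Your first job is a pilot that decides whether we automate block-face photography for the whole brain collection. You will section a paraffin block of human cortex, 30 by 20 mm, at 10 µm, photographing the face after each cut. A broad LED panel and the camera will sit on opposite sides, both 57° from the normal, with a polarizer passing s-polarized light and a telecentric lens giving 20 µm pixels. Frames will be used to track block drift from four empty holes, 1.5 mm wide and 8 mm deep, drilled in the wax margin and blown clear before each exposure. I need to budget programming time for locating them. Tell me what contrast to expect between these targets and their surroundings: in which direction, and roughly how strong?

We start with what the camera sees on the intact wax. With the panel and lens at equal and opposite angles, the cut face acts as a weak mirror. Taking a typical refractive index of 1.5, it reflects about 16% of s-polarized light at 57°. Being near Brewster's angle does no harm, because that suppresses the p component. Knife marks could spoil the reflection, but a broad panel tolerates small slopes, so we should mostly get streaks on a bright field.

An empty hole has no surface in that plane. Could its floor send the reflection back instead? A ray entering at 57° meets the wall within about 1 mm of depth, and would need many lossy bounces to reach a floor 8 mm down and return. Shavings could brighten the opening, but we are blowing those out.

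The harder question is whether the holes glow, since paraffin is translucent and we will be looking at a wall lit from within. That glow also emerges from the surrounding face, however, so it is roughly common to both, while only the face adds the mirror reflection. If we assume a diffuse reflectance of 0.5 and a panel subtending 0.3 steradians, the glow is 0.5 × 0.3 × cos 57° / π, or about 2.6% of the panel's radiance. The face then gives roughly 18% against 3% for the hole. A larger or closer panel would raise the glow and reduce that ratio, but should not reverse it.

We should therefore expect dark holes on bright wax, roughly five times dimmer than their surroundings, appearing as ellipses of about 75 by 41 pixels. I am confident of the direction and less so of the ratio, which could plausibly lie between three and ten. Budget for simple thresholding and ellipse fitting, and check in the first frame that all four rims are sharp, since the oblique view puts them at different distances from the lens.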